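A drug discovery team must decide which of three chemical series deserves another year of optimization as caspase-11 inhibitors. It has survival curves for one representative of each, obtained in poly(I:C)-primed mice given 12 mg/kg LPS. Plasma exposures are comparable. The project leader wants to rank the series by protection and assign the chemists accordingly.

Before ranking, reset the challenge so that primed *Tlr4*−/− mice also succumb. The reasoning follows from what causes death.

1. Poly(I:C) induces caspase-11, yet moderate LPS may kill only when TLR4 also signals.
2. Blocking either protein then rescues, so the ranking could reward a TLR4 antagonist.
3. Enough LPS removes the TLR4 requirement. Titrate around 25 mg/kg in PBS, a thinly supported threshold, to the lowest dose reliably producing humane endpoints without TLR4 while preserving a *Casp11*−/− advantage.
4. Complete caspase-11 inhibition may then save only a quarter.

Therefore, compare the series at that dose in *Tlr4*−/− mice, and confirm the winner enzymatically.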